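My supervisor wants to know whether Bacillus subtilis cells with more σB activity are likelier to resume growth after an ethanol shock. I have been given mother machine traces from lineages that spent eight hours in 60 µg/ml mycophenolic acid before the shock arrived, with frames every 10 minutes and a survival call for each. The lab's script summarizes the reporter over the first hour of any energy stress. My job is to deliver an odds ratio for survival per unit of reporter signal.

The odds ratio will only be as good as its predictor, so I should look at that first-hour window. It makes sense for 40 µM CCCP, which produces a transient signal with a half-rise near 20 minutes. With this mycophenolic acid dose, the half-rise is near 190 minutes and the signal stays elevated. The script would mostly summarize baseline noise, and I could wrongly conclude that σB is unrelated to survival.

I will plot (mean signal − baseline)/(maximum − baseline) against time since drug arrival, using only pre-shock frames. Those published timings need not match our device, so I need to see the curve level off and remain above about 0.9. If it does, my predictor is each lineage's average over the last six frames before ethanol arrives, minus its own baseline.

Next I will fit a logistic regression of survival on that score and exponentiate the slope. Exclusions will rest on pre-shock frames alone. I will also fit a version that includes elongation rate, because prolonged nucleotide depletion might affect survival without involving σB.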